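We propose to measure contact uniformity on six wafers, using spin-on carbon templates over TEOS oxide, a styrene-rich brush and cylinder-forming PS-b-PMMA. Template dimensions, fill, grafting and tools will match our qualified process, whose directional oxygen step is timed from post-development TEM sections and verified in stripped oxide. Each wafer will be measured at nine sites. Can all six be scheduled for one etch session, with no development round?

I looked hardest at the use of one coating on two materials. They can emerge with opposite affinities, so that an ordering polymer lays down buried layers and an etch budgeted from the coating alone falls short. That would spoil all six wafers together.

In this stack, the brush can make the walls PS-wetting while the TEOS remains PMMA-wetting. The floor then takes its own PMMA layer, capped by tens of nanometers of PS. But this defeats an etch only when the timing omits it, and yours comes from the full measured residue. Remeasurement is called for when geometry, fill or grafting changes, and none will. I support a single session, with the qualified oxygen time followed by the usual oxide etch.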